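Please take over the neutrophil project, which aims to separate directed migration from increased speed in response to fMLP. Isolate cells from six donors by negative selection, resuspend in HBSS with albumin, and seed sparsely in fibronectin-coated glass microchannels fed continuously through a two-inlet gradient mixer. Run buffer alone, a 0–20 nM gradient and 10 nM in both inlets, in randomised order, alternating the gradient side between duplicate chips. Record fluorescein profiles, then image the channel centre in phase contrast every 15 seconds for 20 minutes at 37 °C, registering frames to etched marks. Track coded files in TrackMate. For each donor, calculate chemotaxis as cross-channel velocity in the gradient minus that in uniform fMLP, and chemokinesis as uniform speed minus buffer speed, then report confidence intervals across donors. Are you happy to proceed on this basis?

I'll begin with the fMLP, because both subtractions depend on what the cells actually encounter. A linear 0–20 nM gradient gives about 10 nM at the channel centre, matching the uniform condition. The peptide could stick to tubing or be degraded by neutrophils, but albumin limits adsorption, sparse seeding limits consumption, and continuous flow replaces what is lost. Fluorescein diffuses at a broadly similar rate, so it is a reasonable guide to the gradient's shape.

Next I consider what else could move a cell sideways. Flow pushes mainly along the channel, whereas the directional measure runs across it. Any lateral bias from the device should also appear in uniform fMLP and be subtracted, while alternating the gradient side provides further protection, with velocity signed towards the source. Faster random movement widens the spread of displacements without shifting their mean, so it should not masquerade as chemotaxis. Flow also removes much of the secreted attractant that might relay signals between cells.

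Could cells disappear selectively before being counted? Some may detach or leave the field, particularly fast ones, but velocities can be calculated from partial tracks. At roughly 10 to 20 µm per minute, a neutrophil moves about 2.5 to 5 µm between frames, which should permit reliable linking in a sparse field. Cells climbing the gradient will meet somewhat different concentrations, although central imaging over 20 minutes keeps the uniform comparison reasonable.

Finally, stage drift could add false movement, but registration to etched marks removes it without subtracting real collective migration. Centroid jitter adds a little apparent speed, probably small beside stimulated crawling. Altered adhesion may contribute to the speed difference, but that is part of the response to fMLP on fibronectin. Randomised order spreads the effects of cell ageing across conditions.

I am happy to proceed as planned. I am fairly confident that the remaining risks are small, and that the two donor-level contrasts will separate directed migration from increased speed under these conditions.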